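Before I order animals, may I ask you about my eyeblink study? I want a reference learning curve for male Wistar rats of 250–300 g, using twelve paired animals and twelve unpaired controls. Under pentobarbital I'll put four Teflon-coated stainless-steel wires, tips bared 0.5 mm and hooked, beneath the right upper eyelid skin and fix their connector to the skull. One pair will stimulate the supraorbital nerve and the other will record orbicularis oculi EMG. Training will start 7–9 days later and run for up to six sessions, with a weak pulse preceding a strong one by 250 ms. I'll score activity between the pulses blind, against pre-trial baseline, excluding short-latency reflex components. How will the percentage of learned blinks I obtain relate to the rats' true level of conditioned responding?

I first ask what distinguishes the scoring window from its baseline, apart from learning. Only the window follows an electrical pulse delivered beside the recording wires, so stimulus artefact and reflex activity won't cancel against baseline. To inflate the score, though, they would have to outlast your exclusion period. A brief pulse's artefact normally settles within milliseconds, and the reflex components are largely over by roughly 50 ms. That leaves about 200 ms of usable recording before the strong pulse.

Next I wonder whether the unpaired animals really match the non-associative activity. Strong pulses can sensitize blinking, and spontaneous blinks or grooming can land in the window. With the same pulses and scoring window, these should be broadly similar between groups. Pairing could additionally enhance the early reflex, but you exclude that. As a rough estimate, five to ten spontaneous blinks a minute would contaminate only 2–3% of trials. Sensitization may raise that floor, but is unlikely to imitate a large, progressive rise confined to paired rats.

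Finally, I consider whether late sessions are comparable with early ones, since wires can shift and tissue heals around them. After 7–9 days, the pentobarbital will be long gone and most swelling resolved. Drift large enough to distort the curve over six sessions should also be evident in the reflex blink's threshold or size.

I would expect your percentage to track true conditioned responding closely, with a small excess from incidental blinks, most noticeable early, and a few very weak responses missed. The paired curve should rise over sessions while the unpaired curve stays low and shows the non-associative floor. I would go ahead as planned and report both curves, together with the pulse intensities, exclusion period and scoring threshold.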